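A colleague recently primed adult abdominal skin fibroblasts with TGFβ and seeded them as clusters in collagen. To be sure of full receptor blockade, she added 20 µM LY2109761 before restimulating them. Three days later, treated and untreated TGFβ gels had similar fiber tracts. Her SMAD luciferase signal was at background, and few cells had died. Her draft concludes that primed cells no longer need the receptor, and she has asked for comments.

The conclusion is premature, because this dose can generate fiber tracts on its own. LY2109761 inhibits remodeling at roughly 2 µM, but ten times more can stimulate ERK about as strongly as TGFβ does and erase the whole benefit. Her controls establish SMAD blockade and survival, both of which are compatible with that effect.

The essential additions are lower doses and gels containing inhibitor without TGFβ. She should dilute threefold from 20 µM to about 0.25 µM, pretreat for 90 minutes, and run each concentration with and without restimulation. Vehicle and TGFβ-only gels belong alongside, all with the same DMSO content of up to 0.2%.

A dip in remodeling at intermediate doses, together with tracts under 20 µM alone, would implicate the compound and overturn her interpretation. She should also blot for phosphorylated and total ERK, then use the lowest suppressive dose that keeps SMAD off without ERK activation or toxicity.

The drug's presumed off-target partner is unidentified, and relevance in vivo is unknown, so any revised claim should stay within her culture system.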